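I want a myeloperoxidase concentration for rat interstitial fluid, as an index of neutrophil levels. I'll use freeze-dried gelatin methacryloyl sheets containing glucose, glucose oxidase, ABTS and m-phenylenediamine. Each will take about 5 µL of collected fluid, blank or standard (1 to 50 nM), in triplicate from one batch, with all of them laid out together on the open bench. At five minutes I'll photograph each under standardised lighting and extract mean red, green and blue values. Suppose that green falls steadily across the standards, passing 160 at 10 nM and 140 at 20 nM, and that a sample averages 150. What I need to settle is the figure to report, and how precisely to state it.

My camera records dye formed by peroxidase activity, so I need to consider what else could change that rate. Temperature affects both enzymes, but samples and standards sit together, and 5 µL reaches bench temperature quickly. A fever leaves no lasting thermal difference, and a cold room affects the calibration equally. Only a sustained difference of several degrees between sheets would matter, which is unlikely here.

What would I see without any myeloperoxidase? Clean fluid should look close to the blank, but haemoglobin could produce colour. It is a weak peroxidase, so it would need roughly micromolar levels, which bleeding during collection can supply. In the other direction, ascorbate and urate can reduce the ABTS radical and hide some signal. These effects depend on the fluid, so I would check an inhibitor-treated aliquot and a spiked aliquot before treating the result as an absolute enzyme concentration. Neither gives me grounds to adjust the number in advance.

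The reading of 150 lies halfway between 160 and 140. Linear interpolation gives 15 nM and logarithmic interpolation gives about 14 nM, so curve shape hardly matters. Each green unit represents about 0.5 nM, meaning that scatter of four units would correspond to roughly 2 nM.

I would report about 15 nM, expressed as myeloperoxidase-equivalent activity against these standards. I would give no decimal places and take the uncertainty from the triplicates and calibration, expecting roughly a few nanomolar.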